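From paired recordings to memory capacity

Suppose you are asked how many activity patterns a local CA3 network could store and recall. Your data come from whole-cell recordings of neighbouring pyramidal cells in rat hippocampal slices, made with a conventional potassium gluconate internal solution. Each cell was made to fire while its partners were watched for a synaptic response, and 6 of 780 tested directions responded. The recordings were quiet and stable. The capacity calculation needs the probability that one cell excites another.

The usual approach is to enter 6/780 as that probability, but this assumes that recording leaves transmission intact. Patching can itself mask CA3 connections, possibly because pipettes approaching under pressure spill ATP and GTP. Clean recordings can give 1% or less where nucleotide-free pipettes or voltage imaging give 4–5%. The model would then have several times too few inputs per cell.

The most important check is to alternate your usual solution with one lacking both nucleotides, in separate slices matched for age, temperature, subregion and cell spacing. Allow roughly 500 directions per solution to distinguish 1% from 4%. Limit pressure and repeated approaches, and watch for rundown. Divide connections by tested directions for each solution, then take the ratio of the two rates, with intervals that account for clustering by animal. A ratio clearly favouring the nucleotide-free solution indicates masking.

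Next, fill and trace the cells. Frequent axon-to-dendrite contacts between unresponsive partners argue against slicing damage, although not every contact is a synapse.

Where possible, also image a sparsely expressed, soma-targeted voltage indicator at 1 kHz and room temperature. Use only cells with at least ten spontaneous spikes, as both sources and targets. Average each target around the source's spikes and divide by the target's own spike height. Accept responses that start within about 2 ms, rise quickly and decay slowly. Drop noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Responses should be absent in unconnected neighbours and disappear under AMPA receptor blockade. Weak connections will be missed.

Until then, calculate capacity at 0.05 per ordered pair, probably still an underestimate, and repeat from 0.01 to 0.15. Report 6/780 as a detection rate with its solution. Evidence for the size of the masking is thin and its mechanism unproven, so do not multiply your count by a fixed factor.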